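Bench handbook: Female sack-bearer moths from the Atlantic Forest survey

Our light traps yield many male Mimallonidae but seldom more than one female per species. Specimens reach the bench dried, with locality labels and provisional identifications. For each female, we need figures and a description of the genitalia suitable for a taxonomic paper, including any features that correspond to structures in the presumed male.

Loose setae apparently pass from male to female during mating and can lodge in pouches beside her papillae anales. They resemble debris, and extension can dislodge most of them, so photographs of finished preparations may understate what she carried. How often this happens is unknown, and these steps are precautionary. Step 3 matters most.

1. Photograph any thick, loose setae in the male's valve bases, membranous pockets and storage fluid, handling him minimally. They are your reference.
2. Transfer the macerated female gently to clean water or dilute ethanol. Never share dishes or tools between the sexes, because stray setae imitate transfer.
3. **Photograph the retracted terminalia before you brush, squeeze or flush.** Remove only obscuring scales, and take submerged ventral and dorsal focus stacks fit for publication. This state cannot be restored.
4. Write down each pouch's position and fullness. Specify whether sides refer to the animal or the image, since they can be opposite.
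5. Brush the soft segments slowly rearward under the microscope. Catch expelled material in labeled microvials, one for each side, to preserve its origin.
6. Take the same views again. They show how the pouches relate to the apophyses posteriores, and comparison with the earlier images reveals losses. If no pouches or lodged material have appeared, continue routinely.
7. Clean, stain lightly and take final photographs, leaving sacs on the apophyses intact. Store everything in glycerol for reexamination, and publish both states if extension altered anything.
8. Compare the setae with those of each sex in length, thickness and shape. Look for sockets, which would suggest growth within the pouch.
9. Examine both pouch walls and describe them apart from their contents, because one filled pouch makes an equal pair look unequal.

A match suggests transfer but does not establish function, number of matings or conspecificity. Empty pouches are no proof of virginity.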